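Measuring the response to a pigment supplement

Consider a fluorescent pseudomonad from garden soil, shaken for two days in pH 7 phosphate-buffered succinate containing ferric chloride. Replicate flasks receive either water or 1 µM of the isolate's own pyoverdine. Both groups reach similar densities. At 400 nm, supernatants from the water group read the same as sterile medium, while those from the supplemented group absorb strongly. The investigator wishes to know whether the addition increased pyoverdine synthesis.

A comparison of this kind becomes misleading when ferric chloride leaves untreated cells iron-limited and already producing abundant pigment. Iron delivery by the supplement can then hide induction, and fresh ferrous sulfate, added after the pyoverdine, is used to obtain a repressed baseline. Here, however, the untreated cells grew normally and made no detectable pigment. The baseline is already repressed, so the cultures can be analyzed as they stand, with no change of salt.

Read each cleared supernatant against sterile medium in a 1 cm cell, diluting if necessary. Divide the absorbance at 400 nm by 0.019 and correct for dilution to obtain pyoverdine in µM. Subtract 1 µM from each supplemented value, because the instrument also detects the material that was added. Then compare the group means, taking account of variation among flasks.

A clear excess in the supplemented group shows that the addition increased synthesis under these conditions. It does not identify the mechanism. Attributing the response to receptor signaling would require further work, including controls for iron sequestration and iron delivery.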